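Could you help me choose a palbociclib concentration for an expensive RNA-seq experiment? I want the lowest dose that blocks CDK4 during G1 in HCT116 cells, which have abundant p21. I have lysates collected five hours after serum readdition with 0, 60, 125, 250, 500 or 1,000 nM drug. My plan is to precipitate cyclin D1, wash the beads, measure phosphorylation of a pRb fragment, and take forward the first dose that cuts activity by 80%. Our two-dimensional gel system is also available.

Choose the dose from pRb phosphorylation in the cells, because your beads may never reach that threshold. At an effective palbociclib dose, cyclin D1 precipitates can keep both their activity and their CDK4 T172 phosphorylation. Washing should remove this reversible inhibitor, and treatment apparently leaves the active complexes free of p21. The decrease shows up in p21 precipitates, even though most cyclin D1-CDK4 carries p21 before treatment. Your rule could push you to a needlessly high dose.

1. Confirm with a DNA-labeling time course that five hours falls within G1.
2. Blot whole lysates for phospho-pRb T826 and total pRb. Plot their ratio relative to vehicle, and take the lowest dose that reaches the plateau of suppression. This step decides your sequencing condition.
3. Split the vehicle and chosen-dose lysates among cyclin D1, cyclin D3 and p21 precipitations. Measure activity, CDK4, cyclin and p21 in each.
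4. Run two-dimensional gels, on which T172-phosphorylated CDK4 is the most acidic form. Calculate phosphorylated CDK4 divided by total CDK4, and activity divided by recovered CDK4. Report recovery too, since ratios hide movement between pools.
5. Read everything together. If cellular phospho-pRb is suppressed, preserved cyclin-associated activity is no reason to raise the dose. A fall in the p21 precipitate is supportive, but CDK2 or CDK7 inhibition also produces it.
6. Treat a parallel culture with roscovitine throughout stimulation. In your p21-expressing cells, this should show that the assay can detect a loss of cyclin-bound T172 phosphorylation.
7. Deplete p21 from treated lysate, then precipitate cyclin D1 from the supernatant. Active kinase should remain there if it is p21-free.

The pattern rests on qualitative blots from one cell line, and it is only a hypothesis that the drug hinders p21 binding. If you will collect RNA after longer treatment, repeat the measurements at that time.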